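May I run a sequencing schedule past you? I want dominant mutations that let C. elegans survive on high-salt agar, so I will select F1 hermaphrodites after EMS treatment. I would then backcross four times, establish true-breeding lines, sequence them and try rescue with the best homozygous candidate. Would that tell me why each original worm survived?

Sequence before you backcross, using the earliest descendants, and keep heterozygous calls. In C. elegans, two recessive mutations can mimic one dominant allele when both are heterozygous, as happens on excess iodide. A line can then retain only one, so rescue need not explain its founder. That loss rests on one iodide isolate and is an open possibility on salt.

Recreate your best allele by CRISPR in wild type, and test heterozygous and homozygous hermaphrodites at the original salt concentration. Accept one gene if heterozygotes survive like the founder. If only homozygotes survive, search the early variants for its partner.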